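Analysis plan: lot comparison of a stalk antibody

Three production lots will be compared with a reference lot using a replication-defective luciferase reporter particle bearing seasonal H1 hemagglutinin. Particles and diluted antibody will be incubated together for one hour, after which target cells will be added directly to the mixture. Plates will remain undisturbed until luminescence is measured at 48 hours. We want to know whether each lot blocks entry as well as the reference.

Interpretation. Antibody timing complicates influenza assays in which infection must spread to form a countable cluster. With some viruses on MDCK-SIAT1 cells, removing one known stalk antibody after adsorption raises its EC50 roughly 3- to 17-fold, while retaining it gives a value that cannot separate first infection from spread. Our reporter makes no infectious progeny, and the antibody is never withdrawn. Neither difficulty applies, so reduced signal in healthy cells can be read as blocked entry of the input particles.

The work will proceed in these steps.

1. We will choose a particle dose within the range where luminescence is proportional to input and well above background.

2. Each lot will be tested at eight threefold dilutions in triplicate, centered on the expected EC50. Every plate will carry the reference lot, particle-plus-cell controls and cell-only controls.

3. An irrelevant antibody of the same isotype will control for nonspecific inhibition. A parallel viability plate will check the highest concentrations for toxicity.

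4. We will calculate percent inhibition as 100 × [1 − (sample − background) / (untreated − background)], using the mean cell-only signal as background.

5. We will fit a four-parameter logistic curve against log concentration. Any series that fails to define both plateaus will be repeated over a shifted range.

6. After checking that the curves have similar slopes and plateaus, we will calculate relative potency as the reference EC50 divided by the lot EC50.

7. We will perform three independent runs, average the log potencies, and back-transform the mean and its 95% confidence interval. A lot will pass if that interval lies within our chosen limits of 0.5 to 2.

No overlay or additional dosing arm is needed. We will report the values as entry-inhibition EC50s and accept or reject each lot on that basis.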